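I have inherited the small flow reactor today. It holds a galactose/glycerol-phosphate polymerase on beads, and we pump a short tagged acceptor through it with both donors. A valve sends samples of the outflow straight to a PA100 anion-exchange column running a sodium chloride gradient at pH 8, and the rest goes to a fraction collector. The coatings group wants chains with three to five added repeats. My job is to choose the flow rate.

The natural first move is to slow the pump until a later peak appears. But that would probably take me past the chains we want. Each galactose reduces retention and each glycerol-phosphate restores it, so even five repeats can leave the product almost under the acceptor peak. Sampling online changes none of that, and a gentler gradient may not either. I need to read the fractions on a gel.

I'll make length markers first, alternating our two mutants that each have one working transferase domain and filtering off the enzyme after every transfer. They must separate from the acceptor on 25% polyacrylamide. If neighbouring lengths blur together, I can report only a size range. I'll inject them as well, since the evidence for this overlap is narrow and I want to know its extent on our instrument.

For a positive control, I'll run a batch time course with 25–50 nM soluble wild type. Both that and the reactor feed will contain 100 µM acceptor and 5 mM of each donor. I also need enzyme-free beads, each donor alone, and a feed without acceptor. That last control matters because heavily loaded beads could start chains of their own.

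At each flow rate I'll quench a fraction, mix it 1:1 with 2 M sucrose, and load it beside the markers and fresh acceptor. I'll scan for the tag before staining with Alcian blue and silver. The stain is better established, but the scan should catch small products it misses. A ladder or smear counts if it requires acceptor and differs from the acceptor and single-transfer lanes. I'll choose the rate whose products best match my markers.

The online trace can still warn me of long polymer, or confirm one transfer with a single donor. With both donors flowing, a stationary peak cannot tell me that the beads are inactive.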